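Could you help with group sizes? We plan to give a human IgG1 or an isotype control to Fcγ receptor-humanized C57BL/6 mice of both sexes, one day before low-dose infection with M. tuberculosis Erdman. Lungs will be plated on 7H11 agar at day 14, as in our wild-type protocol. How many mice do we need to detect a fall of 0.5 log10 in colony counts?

Any number I gave you would assume that an engineered line keeps its parent's timetable. Laboratory stocks can differ in ways unrelated to their purpose, and those differences get charged to the treatment. In fruit flies, a stock used to switch on genes in glial cells can by itself stall the dismantling of nerve-muscle junctions, for unknown reasons, exaggerating the effect of blocking glia.

Your unchecked trait is early bacterial growth. Untreated humanized mice can have lower lung counts than wild-type mice at two weeks, then catch up by four. Nobody knows why, and the evidence comes from one laboratory. Low control counts may leave so little room for protection that even large groups miss a useful antibody.

So settle the date first. Harvest at about day 21, giving 50 μg intraperitoneally the day before infection and again on day 10. That still precedes the anti-human IgG response, which appears at four to five weeks. Then allow roughly 16 × (SD/difference)² mice per group for 80% power, with both quantities in log10 units. An SD of 0.4 would mean about eleven per group, but take your actual SD from humanized mice at three weeks.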